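A dark spot on a membrane probed with the S9.6 antibody is usually scored as DNA:RNA hybrid. However, the antibody also binds double-stranded RNA, which survives routine cleanup of bacterial DNA and can produce a strong spot by itself.

Calipers closed on a mouse's cheek take in muscle along with tumor. They can report a sizeable growth where almost none exists, and repeated readings keep the bias. In each case, something besides the target supplies the signal.

**Exercise**

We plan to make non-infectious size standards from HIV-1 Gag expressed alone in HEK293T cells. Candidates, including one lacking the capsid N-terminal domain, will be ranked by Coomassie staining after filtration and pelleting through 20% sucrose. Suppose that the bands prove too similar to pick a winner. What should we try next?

**Solution**

The ranking treats everything collected as the desired product. When other material is collected too, the estimate runs high, most severely where the product is scarcest.

The band corresponds to the spot or caliper reading. The counterpart of the RNA or muscle is probably aggregated Gag on membrane fragments, which could make a useless candidate tie with a good one. Finer densitometry would preserve that tie.

An assembly-defective Gag can pellet abundantly while forming no recognizable particles. Unlike the hybrid blot, this assay cannot be rescued by an enzyme digest, since vesicles could protect Gag from protease just as particles do. Turn to thin-section electron microscopy. Fix cells expressing each candidate, full-length Gag or empty vector at about 48 hours, and look for spherical buds and free shells. Image the pellet wherever sections and bands disagree. Call a domain dispensable only when particles are seen without it.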